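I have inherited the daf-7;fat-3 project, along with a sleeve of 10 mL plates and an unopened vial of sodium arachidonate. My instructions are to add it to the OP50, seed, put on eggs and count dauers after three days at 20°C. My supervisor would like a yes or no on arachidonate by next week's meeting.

A quick "no" from this vial could wrongly exclude arachidonate. The free acid can fail when added at seeding, and the salt becomes the same species in buffer. I'll get methyl arachidonate, which can rescue by this route, and mix 5 µL of 100 mM ethanol stock into each plate's bacteria just before spreading, giving 50 µM over the agar. Controls get equal ethanol. The salt's failure is only an inference, so I'll run it alongside. Any "no" must wait until I've confirmed uptake in washed worms.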